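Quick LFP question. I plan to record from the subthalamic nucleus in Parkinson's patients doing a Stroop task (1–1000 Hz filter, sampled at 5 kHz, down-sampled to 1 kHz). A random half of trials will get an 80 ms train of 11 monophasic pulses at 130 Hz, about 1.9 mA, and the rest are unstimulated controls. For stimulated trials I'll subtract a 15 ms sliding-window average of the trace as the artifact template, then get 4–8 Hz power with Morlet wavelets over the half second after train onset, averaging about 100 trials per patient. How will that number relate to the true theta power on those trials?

A sliding average is a low-pass filter, so subtracting it from the trace removes the slow activity. A theta cycle lasts 125–250 ms and barely changes within 15 ms, which means your template will contain nearly all the real theta. With a centred window, subtraction leaves roughly 0.6% of the amplitude at 4 Hz and 2.4% at 8 Hz. Meanwhile, 15 ms spans about two stimulation periods, so the individual pulses are smoothed out of the template and largely stay in your data.

Your number therefore won't track true theta. The neural contribution will fall to less than a thousandth of its real power, and what remains may be mostly residual artifact. Against unprocessed controls, this will probably look like strong theta suppression even if stimulation does nothing. Averaging 100 trials won't remove that bias.

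Instead, blank and interpolate each pulse at 5 kHz before down-sampling, treating controls identically at matching times. Add a known theta signal to check that it survives, and check for slow post-train decay from the monophasic pulses.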